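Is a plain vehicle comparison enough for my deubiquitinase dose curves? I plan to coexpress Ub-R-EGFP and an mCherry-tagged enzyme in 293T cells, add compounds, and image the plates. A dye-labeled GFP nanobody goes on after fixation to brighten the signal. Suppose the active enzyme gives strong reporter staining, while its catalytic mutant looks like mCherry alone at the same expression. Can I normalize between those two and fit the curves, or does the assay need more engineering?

A degradation reporter accumulates whenever something slows its destruction, whether or not that involves cutting ubiquitin. This becomes a problem when a high-affinity nanobody holds a deubiquitinase on the reporter in living cells. With truncated USP7 fused to vhhGFP4, for example, dead enzyme can give almost the full signal, and good inhibitors can seem to do very little. That arrangement calls for a matched dead fusion and a weaker nanobody.

Your nanobody arrives after fixation, when degradation has already stopped. It never attaches the enzyme to the reporter, so there is no tether to loosen. A free enzyme that gives a strong signal, with a catalytic mutant that gives none, is also exactly the case in which you have no reason to add one.

Keep your constructs and compare cells over the same mCherry range. Set vehicle-treated active enzyme to 100% and the mutant to 0%, and include a validated cell-active inhibitor if you have one. Then fit the dose curves as you intended.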